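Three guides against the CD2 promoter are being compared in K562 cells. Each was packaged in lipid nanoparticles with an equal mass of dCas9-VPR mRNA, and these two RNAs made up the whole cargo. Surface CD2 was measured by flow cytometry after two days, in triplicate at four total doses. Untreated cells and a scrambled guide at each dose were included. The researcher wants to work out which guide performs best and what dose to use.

The calculation follows from the ways a cell can come to score positive. It may do so through baseline expression or staining, through an effect of treatment unrelated to targeting, or because the guide brings an activator to the promoter.

In RNA-delivered dCas9-SAM, the second route can be large, because the separate MS2-p65-HSF1 component can activate a promoter without targeting when supplied in excess. That system calls for titrating this mRNA independently against a scrambled guide, starting near 0.8 : 0.00625 : 1 by mass (dCas9-VP64 : MS2-p65-HSF1 : guide).

Here the cargo is only dCas9-VPR mRNA and guide. The activation domains are fused to dCas9, so there is no separate MS2-p65-HSF1 to be in surplus. The SAM ratio does not apply, equal masses are a reasonable choice, and the ordinary analysis can proceed.

1. Gate on live single cells, set the CD2 threshold using untreated cells, and apply it to every sample.
2. At each dose, let b be the mean percentage positive with the scrambled guide. These cells received the same lipid, activator and amount of RNA, so b estimates the first two routes together.
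3. Let p be the mean percentage positive with a CD2 guide at that dose. Since p includes all three routes, the increase due to targeting is S = p − b, in percentage points.
4. Estimate the uncertainty from the replicates. For independent triplicates with standard deviations u and v, the standard error of S is √(u²/3 + v²/3).
5. Plot S against total dose for each guide. Prefer the guide that gives high values at low doses, and treat differences comparable to the replicate noise as unresolved.
6. Choose the lowest dose that brings that guide close to its best response with acceptable viability.

The measurements already collected are sufficient for this comparison, and the researcher can take the selected guide forward in the existing formulation.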